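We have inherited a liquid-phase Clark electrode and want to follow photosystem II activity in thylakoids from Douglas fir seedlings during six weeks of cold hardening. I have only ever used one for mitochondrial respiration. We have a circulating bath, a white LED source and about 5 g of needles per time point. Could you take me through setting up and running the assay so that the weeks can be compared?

Measure light-saturated oxygen evolution at 20 °C every week, whatever the growth temperature. Calibrate with air-saturated water and dithionite, then rinse thoroughly.

Harvest at a fixed hour, ideally as three independent pools, alongside unhardened controls. Grind cold in 50 mM HEPES (pH 7.6), 0.4 M sorbitol, 10 mM NaCl and 5 mM MgCl₂, adding 10% PEG 4000 against phenolics. Filter, pellet at 5,000 g for 10 minutes, then wash and resuspend without PEG.

Assay promptly in that buffer at 15 µg chlorophyll/mL with 0.25 mM fresh PPBQ (or DCBQ) and 0.5 mM ferricyanide. Bubble nitrogen to zero oxygen before and just after adding thylakoids, then seal. Cold acclimation increases light-driven oxygen uptake in pine, mimicking PSII loss. Douglas fir may differ, so compare unpurged aliquots. Record dark drift and a minute of light, subtract the drift from the early slope and normalise to chlorophyll.

Practise first, checking that 10 µM DCMU abolishes evolution (uptake may persist in air) and that dimming by a quarter barely matters. Needle Fv/Fm helps expose bad preparations.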